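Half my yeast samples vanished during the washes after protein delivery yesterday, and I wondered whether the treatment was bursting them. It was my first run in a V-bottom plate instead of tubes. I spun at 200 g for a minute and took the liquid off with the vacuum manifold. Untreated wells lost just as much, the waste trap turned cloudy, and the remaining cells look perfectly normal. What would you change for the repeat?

I'd spin harder and stop using the vacuum, because you almost certainly aspirated the cells. Equal losses from untreated wells, a cloudy trap and normal survivors all point away from bursting. A minute at 200 g is too little to pack yeast firmly.

For the repeat:

1. Spin at 1,500 to 2,000 g for 5 minutes, within the plate and rotor ratings, with gentle braking. If you use spheroplasts, try 500 to 800 g for 5 to 10 minutes in sorbitol buffer.
2. Check for pellets from underneath, then remove the liquid promptly, before they loosen.
3. Pipette slowly with a multichannel, keeping the tips against the wall and above the point of the V. Leave 20 to 30 µL behind, and add an extra wash if carryover matters.

Before using more protein, run a few untreated wells through the washes and compare cell counts or OD600 before and after, at the same volume. Save the supernatants in a second plate, so you can see where any losses occur and spin those cells back down.

If recovery is still poor and the supernatants contain cells, spin longer or start with more cells for a visible pellet. If cells are smeared up the walls, try a low-binding polypropylene plate. Tubes remain a sound fallback for a small run.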